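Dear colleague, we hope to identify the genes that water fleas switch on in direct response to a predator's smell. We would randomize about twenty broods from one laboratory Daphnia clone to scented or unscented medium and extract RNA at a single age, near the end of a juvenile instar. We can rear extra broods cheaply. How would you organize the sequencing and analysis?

Give each brood its own library, and rear those extras. In Daphnia pulex R9, equally old broods late in the first juvenile instar fall into two expression groups whose difference exceeds the cue's effect. If your clone shares this behavior, lopsided group membership could imitate induction.

Color a principal component plot of your 500 most variable genes by treatment and by the premolt markers kkv and nvd1. If marker levels are alike, analyze normally.

If they follow a split or gradient with treatments overlapping, try adjusting. Use the first principal component of their variance-stabilized counts as a score, and compare `~ score + treatment` with `~ score` by likelihood ratio. Where groups are distinct, stay within one that has replicates of both treatments.

*"How much can we trust that, and what if it doesn't work?"*

It is a usable procedure with no demonstrated edge over leaving the data uncorrected, and it can strip out real effects. Publish both versions. It fails when marker levels separate completely by treatment, since timing and direct response then look identical. In that event, hold off correcting and start by timing molts in your extra scented and unscented broods.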